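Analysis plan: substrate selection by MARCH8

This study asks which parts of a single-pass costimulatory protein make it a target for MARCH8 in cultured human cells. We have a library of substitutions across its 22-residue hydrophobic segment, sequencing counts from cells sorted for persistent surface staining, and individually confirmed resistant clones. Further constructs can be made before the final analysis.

Transmembrane substitutions can obstruct a ligase that has no need for the residues they replace. Confirmed clones will therefore be classed only as incompatible with downregulation until the following test is complete.

The primary comparison will be between wild type and a construct with valine at all 22 positions, with a resistant tail truncation as the negative control. Boundary anchors, juxtamembrane regions and cytoplasmic lysines will remain native. Failed assembly or poor surface expression will make the comparison uninformative.

The endpoint will be 1 − (log P − log B)/(log M − log B). P and M denote geometric mean staining with and without MARCH8, and B denotes that of cells lacking the target.

If susceptibility persists, we will declare the replaced side chains dispensable, attribute the hits to probable interference and examine native valines using polyleucine. If it is lost, we will report support for a sequence requirement, challenge the construct with another ligase and add candidate residues back. Both flanks will be scanned in either case. Neither outcome will be presented as proof of contact.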